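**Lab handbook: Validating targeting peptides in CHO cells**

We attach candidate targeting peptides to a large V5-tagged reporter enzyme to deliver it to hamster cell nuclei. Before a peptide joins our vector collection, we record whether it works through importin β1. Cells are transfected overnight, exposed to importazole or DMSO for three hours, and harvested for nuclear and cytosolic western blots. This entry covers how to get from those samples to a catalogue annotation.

1. **Run a non-nuclear V5 reporter from the same promoter beside every candidate, and give each both drug and DMSO.** Three hours of importazole can be enough to deplete plasmid-expressed proteins generally. Without this control, you could credit a peptide with importin dependence simply because the cells contained less reporter.

2. **Save and blot whole lysate from every dish.** Evidence for the depletion comes from a few related proteins in HeLa cells, and findings elsewhere vary. These lanes show whether it happens in CHO cells and whether the control follows the candidate. A steep fall calls for a viability test and a milder or shorter treatment.

3. **Probe each fraction for V5, lamin and GAPDH.** The markers expose cross-contamination. Because they turn over slowly, even marker bands cannot assure you that reporter levels held.

4. **Measure both compartments.** Record N as nuclear V5 over lamin and C as cytosolic V5 over GAPDH. Keep runs in which the cytosol fails to gain signal, since a shrinking supply can hide retention there.

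5. **Read the control first.** Its cytosolic loss estimates the decline that a candidate's nuclear loss must exceed. Its faint nuclear band sets the background, near which ratios cannot be trusted.

6. **Compute R = (N_drug / N_DMSO) / (C_drug / C_DMSO) separately for three or more independent transfections.** This removes any loss shared by the compartments. For example, keeping 70% in each would give R = 1, which suggests only that there is less reporter.

7. **Annotate import as impaired only when R stays below one and the control has no comparable nuclear drop.** Before naming the receptor in the catalogue, seek confirmation by importin β1 co-immunoprecipitation and microscopy of poorly binding peptide variants, because neither relies on the drug.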